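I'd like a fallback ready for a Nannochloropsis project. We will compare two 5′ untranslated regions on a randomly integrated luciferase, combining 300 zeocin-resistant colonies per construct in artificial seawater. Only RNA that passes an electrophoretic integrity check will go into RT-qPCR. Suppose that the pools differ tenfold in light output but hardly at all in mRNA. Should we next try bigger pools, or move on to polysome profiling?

Many would blame degraded RNA, but your integrity check covers that. More telling is that two assays with different detection limits would be reading a mixture of unknown composition. If active members are rare, one assay may still see them while the other reports mainly its own baseline. A larger mixture has the same proportions, so it cures nothing.

Your pools may contain a few expressing clones among many that are merely resistant. RT-qPCR would then understate the difference, and you could spend months on polysomes pursuing a translational effect that isn't there. Chlamydomonas pools are often dominated by non-expressers and can give just this disagreement, probably for that reason. The observation has little replication, results differ among laboratories, and it needs checking in your alga.

I would therefore try a clone-by-clone activity screen next. Start with 160 randomly chosen colonies from each construct, subtract the untransformed strain's reading, and scale by chlorophyll fluorescence. Finding five positives takes about five divided by the fraction expressing, so at 2% you would need around 250 for each construct. If expressers prove rare, grow the leading five separately, confirm their activity, and repeat RT-qPCR on their DNase-treated RNA. Consider polysomes if mRNA stays level there, with amplification well clear of parental and no-reverse-transcriptase controls, while activity still differs. Either way, label the result as coming from the best clones and state what proportion expressed.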